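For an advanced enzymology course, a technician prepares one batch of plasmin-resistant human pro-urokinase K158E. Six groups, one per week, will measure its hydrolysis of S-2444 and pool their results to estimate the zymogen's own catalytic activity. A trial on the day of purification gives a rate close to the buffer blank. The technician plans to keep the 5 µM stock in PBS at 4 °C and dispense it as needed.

**1. What would the pooled results actually measure?**

They could largely measure two-chain enzyme formed in the fridge. K158E can be cleaved after residue 158 despite its plasmin resistance, apparently by urokinase itself. Because the zymogen is nearly silent, around one percent conversion can dominate the signal.

**2. What should the technician change?**

The stock needs 10 mM benzamidine in PBS, pH 7.4, as soon as dialysis ends. Just before each class, one portion should be concentrated and then freed of this reversible inhibitor on a size-exclusion column. Students assay it straight away, using 100 nM protein and 50 µM substrate at 37 °C alongside a blank and a two-chain standard. Nothing is saved for the next group.

**3. When is pooling justified?**

It is justified if activity stays level. Each group divides its blank-corrected rate per mole by the standard's and plots that fraction against stock age. An increase beyond replicate error calls for new protein, even if reducing gels show no cleavage. This check is essential because support for mutant activation is modest and weeks of protection have not been demonstrated. Rates indistinguishable from the blank give an upper limit.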